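A retinal physiologist would naturally assume that the standard glutamate-blocking cocktail silences signals from rods and cones. Yet I read that the pathway reporting darkness can keep working, probably because one receptor type is incompletely blocked. The leftover response then risks being credited to a different light detector.

Mouse geneticists have similar trouble. An insertion meant to disable Sema6a badly affects one retinal cell type and spares another, whereas deleting the gene affects both. The insertion probably leaves some function, so a shared requirement looks selective.

In both, I see a reduction being taken for an absence.

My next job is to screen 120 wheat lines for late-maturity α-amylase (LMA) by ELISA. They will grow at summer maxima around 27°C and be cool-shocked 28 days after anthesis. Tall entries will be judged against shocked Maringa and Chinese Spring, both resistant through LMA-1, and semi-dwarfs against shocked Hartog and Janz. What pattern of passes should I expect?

The altered LMA-1 alleles are my equivalent of the cocktail and the insertion: I'm counting on them to shut a response down. I can't infer that their protein still works, but these standards can express LMA when shocked after warm growth. That would inflate only the tall cutoff. Too many tall entries would pass, and I might credit them with resistance they lack. Reports from other labs are mixed, so I need to see whether it happens here.

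I have no complete block to fall back on, only cultivars with a good record. I'll therefore judge both heights against shocked Hartog and Janz, provisionally using mean log optical density plus three standard deviations. Every run needs replicated unshocked controls to confirm that those two stay low, and shocked susceptibles that read clearly higher. Maringa and Chinese Spring will only gauge induction, and I'll retest tall entries that narrowly fail.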